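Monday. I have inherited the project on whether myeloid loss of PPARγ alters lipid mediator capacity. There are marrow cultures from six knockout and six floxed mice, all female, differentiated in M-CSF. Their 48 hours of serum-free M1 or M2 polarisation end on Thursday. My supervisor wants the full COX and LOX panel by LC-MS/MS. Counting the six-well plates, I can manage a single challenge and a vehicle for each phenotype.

Above all, I must make that challenge 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium, for 3 hours at 37 °C. My habit would be A23187, 2.5 µM for 15 minutes, but it can undersell what mouse marrow macrophages make, and I cannot compare genotypes using missing peaks. The bacterial medium should lift COX and 5-, 12- and 15-LOX products well beyond that.

I'll request one ready-made batch today. Each well needs 15 µL in 1.5 mL PBS with 1 mM calcium chloride, and vehicles need the same volume of uninoculated broth. I also want a stimulus blank with no cells. Supernatants will go into 3 mL ice-cold methanol with deuterated standards, sit at −20 °C for over 2 hours, and then be spun, acidified and C18-extracted.

I shouldn't promise a particular gain, since the evidence is sparse and not every lab sees it. I'll check survival and the protein-corrected stimulated-to-vehicle ratio for each class in a floxed culture, and retune dose and timing if either is poor.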